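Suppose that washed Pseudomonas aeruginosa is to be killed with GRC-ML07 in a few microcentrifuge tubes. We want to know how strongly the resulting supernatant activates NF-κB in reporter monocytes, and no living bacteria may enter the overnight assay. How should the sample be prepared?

Use unfiltered supernatant, and prove it sterile by plating. The reasoning starts at the well: monocytes respond only to what reaches them, which is whatever killing released, minus whatever handling removed. With this lysin at 1 mg/mL, 0.22 µm filtration removes enough to erase the response. Plating a separate aliquot removes nothing from the material assayed. Therefore, filter only a comparison portion, spread 100 µL of each portion on Mueller–Hinton agar, and require no growth overnight at 37 °C. Report the unfiltered response against buffer and lysin-only controls.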